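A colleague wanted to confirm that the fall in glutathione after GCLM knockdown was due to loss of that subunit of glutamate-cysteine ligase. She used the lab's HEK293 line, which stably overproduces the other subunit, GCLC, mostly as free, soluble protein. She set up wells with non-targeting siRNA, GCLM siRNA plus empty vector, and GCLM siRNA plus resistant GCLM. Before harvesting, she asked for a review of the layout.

The layout is sound. Restoring one member of a complex can fail when the cell has too little available partner to assemble with it, and in that case both should be expressed before anyone blames off-target silencing. Her cells already contain abundant free, soluble GCLC, so the new GCLM has plenty to bind and a GCLC plasmid is unnecessary. She should harvest as planned, verify knockdown and re-expression, and compare the rescued wells with both other groups. Glutathione returning toward control would support a specific effect.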